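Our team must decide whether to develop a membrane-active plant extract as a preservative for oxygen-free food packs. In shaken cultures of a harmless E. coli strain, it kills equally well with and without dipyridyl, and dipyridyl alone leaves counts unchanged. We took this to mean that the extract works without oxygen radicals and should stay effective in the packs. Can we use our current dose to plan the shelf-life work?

Survival with dipyridyl reflects both any protection it gives and any harm it adds during treatment. Although harmless alone, it can intensify the radical signal, DNA damage and killing from a membrane-active agent. Your unchanged counts therefore cannot justify a dose for oxygen-free packs.

Measure that activity directly. Compare aerobic and anaerobic killing without chelator, following radicals with hydroxyphenyl fluorescein (HPF). Grow the anaerobic starters without oxygen, purge the medium, and verify that an obligate aerobe fails to grow. If killing is undiminished, take your dose forward into food testing. If it weakens, establish the dose anaerobically first.

Dipyridyl helps cells survive some plant compounds and findings are mixed, so check your extract before making any mechanistic claim. Run solvent and extract with 0, 250 and 500 µM chelator in at least three independent cultures. At each dose, calculate log10(count without extract / count with extract) and read HPF by flow cytometry against no-dye controls. Continued killing argues against a need for radicals only if the signal was suppressed in co-treated cells.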